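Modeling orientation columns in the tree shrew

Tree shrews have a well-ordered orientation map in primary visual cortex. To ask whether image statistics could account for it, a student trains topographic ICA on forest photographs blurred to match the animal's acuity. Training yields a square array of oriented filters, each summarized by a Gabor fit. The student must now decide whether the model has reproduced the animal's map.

Plot every well-fitted filter at its receptive-field center in the image, color it by orientation, and leave the plot unsmoothed. Test for clustering in these coordinates, comparing against orientations shuffled among the same centers. Tree shrew cortex is smoothly retinotopic, so its columns should have counterparts in the visual field. The model's array preserves position only over short distances, which lets differently tuned clusters pile onto one image region. It can therefore show convincing pinwheels while its units are thoroughly intermixed in visual space. Only domains that appear there support a match.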